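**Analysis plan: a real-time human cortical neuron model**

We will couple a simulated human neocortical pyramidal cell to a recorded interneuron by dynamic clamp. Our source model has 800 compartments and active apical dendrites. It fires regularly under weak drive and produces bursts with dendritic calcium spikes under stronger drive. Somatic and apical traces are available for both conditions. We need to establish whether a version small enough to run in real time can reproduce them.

**Construction.** Branch merging alone shortens the apical path and may eliminate bursting, which greater calcium conductance or membrane load may not recover. We will therefore separate the unchanged soma from three merged cylinders with a long, narrow coupler bearing the dendrites' active and passive properties. Each merged cylinder will have radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, calculated from its constituent branches. Dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities will be multiplied by the original-to-reduced dendritic area ratio.

**Calibration.** Coupler length will be the primary tuning variable. We will hold axial resistivity at the source value and recompute the ratio for every candidate. Failure to burst will prompt a search in both directions, because the spike generators can be too close or too far apart.

**Acceptance.** A single geometry must reproduce regular firing and bursting at both recording sites. The design derives from one hand-tuned Purkinje model, where shortening removes tonic firing instead, so its transfer to human cortex is uncertain. We will also compare synaptic responses and partial calcium channel block between models before recording.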